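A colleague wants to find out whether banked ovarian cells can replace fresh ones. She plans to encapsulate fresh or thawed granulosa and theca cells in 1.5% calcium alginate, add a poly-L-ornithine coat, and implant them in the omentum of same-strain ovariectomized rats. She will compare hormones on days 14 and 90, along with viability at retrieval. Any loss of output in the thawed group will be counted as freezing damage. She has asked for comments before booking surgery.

The plan could blame freezing for something the gel does. In some capsules of this design, estradiol falls from roughly day 40–60 even though progesterone is stable, gonadotropins stay low and most cells live. A decline in both arms could also obscure a real difference between them, and two sampling days cannot show its course.

Because calcium-gelled implants behave differently from one lab to another, she should find out what hers do before reformulating. She needs weekly estradiol and progesterone through day 90, empty-capsule and ovary-intact controls, and an inspection of the retrieved implants for mineral. Freezing should be judged against fresh cells at the same time point.

A sustained fall confined to estradiol should prompt a test of both cell preparations in calcium and strontium gels, even if no deposits are visible. Strontium prevents this fall in coated omental capsules, though she must work out the strontium chloride concentration and gelling time. Drifting progesterone, or a fall with both ions, would call for examining cell loss, oxygenation and luteinization.

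I recommend proceeding with calcium once the weekly sampling and controls are added.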